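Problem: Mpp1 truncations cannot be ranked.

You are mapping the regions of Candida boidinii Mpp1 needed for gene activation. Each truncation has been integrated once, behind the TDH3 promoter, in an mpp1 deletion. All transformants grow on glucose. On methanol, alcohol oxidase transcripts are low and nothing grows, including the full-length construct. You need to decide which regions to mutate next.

Likely cause: One TDH3-driven copy supplies too little Mpp1 for methanol growth, even when the protein is intact. These failures therefore cannot identify essential regions.

Remedy: Rebuild the panel under the methanol-induced MPP1 promoter and confirm full-length rescue before ranking anything. If TDH3 is unavoidable, first test one to three full-length copies against a native-promoter control, measuring induced transcripts, growth over several days and formaldehyde clearance. Compare truncations only at a dosage that matches that control. Even three copies may fall short, and regained growth does not establish normal responsiveness to methanol concentration.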